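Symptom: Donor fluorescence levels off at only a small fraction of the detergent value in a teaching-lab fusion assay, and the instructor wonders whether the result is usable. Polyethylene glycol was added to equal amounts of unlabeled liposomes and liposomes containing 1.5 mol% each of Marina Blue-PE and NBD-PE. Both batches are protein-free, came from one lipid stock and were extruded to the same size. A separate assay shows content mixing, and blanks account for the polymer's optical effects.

Probe placement can distort amplitudes when the partners differ, as when they bear different SNAREs, and such reactions need testing with the labels reversed. These partners are identical apart from the dyes, so reversing the labels would simply recreate the same experiment.

Proceed with ordinary calibration. Measure E = 1 − F/F₀ at several dye densities, using dilution-corrected donor intensities before (F) and after (F₀) detergent. For starting density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), roughly 15–20% here. A modest plateau is therefore expected.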